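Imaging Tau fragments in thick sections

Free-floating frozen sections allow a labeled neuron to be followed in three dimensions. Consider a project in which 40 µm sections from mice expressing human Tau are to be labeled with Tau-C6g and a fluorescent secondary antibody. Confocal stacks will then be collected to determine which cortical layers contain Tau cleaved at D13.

A sharp image locates a signal without identifying its source. In paraffin material, Tau-C6g labels the brains of wild-type mice as well as those expressing human Tau, even though the mouse protein reportedly does not carry the epitope. Binding to some other tissue component is the probable cause. Frozen sections may behave differently and must be tested in their own right.

Float wild-type, experimental and positive control sections in parallel wells, and pair each with an adjacent section given no primary antibody. Image everything at the same laser power, gain and depth. Deal first with fluorescence in the no-primary wells, remembering that clean wells say nothing about what Tau-C6g binds.

The decisive well holds wild-type tissue with Tau-C6g, since labeling there rules out scoring cleavage. If it is dark, repeat the experimental staining with antibody preincubated with Caspase-6-digested recombinant Tau and, separately, with uncut Tau.

Collect the layer-by-layer stacks only when wild-type tissue is dark, the digest extinguishes the signal and uncut Tau does not.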